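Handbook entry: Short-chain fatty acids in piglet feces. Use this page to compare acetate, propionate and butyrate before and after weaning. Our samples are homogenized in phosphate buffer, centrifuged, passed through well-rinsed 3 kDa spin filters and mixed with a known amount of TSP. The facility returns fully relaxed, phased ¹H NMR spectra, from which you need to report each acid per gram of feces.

1. Check the preparation record. Centrifuged fecal water and Bligh–Dyer extracts can carry broad background at 1–5 ppm, probably macromolecular, which inflates integrals even when lines are sharp. Our 3 kDa filtration already removes that material, so no extra subtraction is needed.
2. Integrate as usual, using identical windows so that samples are comparable.
3. Divide each area per proton by TSP's area per proton and multiply by the TSP concentration, because signal scales with proton count.
4. Account for dilution, extract volume and fecal mass to obtain amounts per gram.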